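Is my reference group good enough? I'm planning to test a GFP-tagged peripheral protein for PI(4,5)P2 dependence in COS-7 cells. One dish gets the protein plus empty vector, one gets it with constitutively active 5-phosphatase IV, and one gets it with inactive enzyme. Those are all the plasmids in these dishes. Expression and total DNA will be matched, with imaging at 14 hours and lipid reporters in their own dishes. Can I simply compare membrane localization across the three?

Yes, you can. The baseline problem people raise with lipid depletion concerns the rapamycin version, where a phosphatase is recruited to a co-expressed Lyn11-FRB anchor. That anchor by itself lowers membrane localization of at least one protein in COS-7 cells. The loss goes unseen because dead-enzyme cells also express it and each cell is normalized to its own starting signal.

Your dishes contain no Lyn11-FRB, so there is no anchor effect to measure. You also have the protein on its own as a reference, and your reporters are kept where they cannot affect it.

For each cell, divide mean membrane intensity by the sum of mean membrane and cytosolic intensities, then multiply by 100. Compare those values directly. In the reporter dishes, confirm as usual that the active enzyme displaces a PI(4,5)P2 probe and leaves a phosphatidylserine probe in place. A loss of your protein seen only with active enzyme supports dependence on the lipid, whether direct or through a partner. Run the three groups as planned.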